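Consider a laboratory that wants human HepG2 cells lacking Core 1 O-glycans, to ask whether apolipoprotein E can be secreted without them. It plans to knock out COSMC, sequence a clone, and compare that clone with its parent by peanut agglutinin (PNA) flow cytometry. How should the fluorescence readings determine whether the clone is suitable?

Begin with what contributes to a cell's fluorescence:

F = A + B + S.

Here A is the signal without lectin, B is background binding of PNA, and S is PNA binding to Core 1. The laboratory needs to know whether S is detectable.

Core 1 is made by C1GALT1 with help from its chaperone, COSMC. The obvious argument sets S to zero once COSMC is disrupted and assigns anything above A to B. Yet COSMC knockouts of human HEK293 and SH-SY5Y remain weakly stained, and in HEK293 this requires COSMC2, previously regarded as a pseudogene. It is thought to provide inefficient chaperone activity. HepG2 is outside those established cases, so the terms must be separated by measurement.

First, expose the glycan by treating parent and clone with neuraminidase at 100 mU/ml for one hour at 37 °C. Stain with biotinylated PNA at 0.2 μg/ml, detect with fluorescent streptavidin, and confirm that the parent is bright. Reclone if a few knockout cells are equally bright, since that suggests unedited cells.

Second, measure A by omitting the lectin. If the stained clone matches this control, B + S is below detection. Accept the clone and describe Core 1 as "undetectable by PNA."

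Third, if the clone exceeds A, find B. A verified HepG2 C1GALT1 knockout has no enzyme for any chaperone to assist, so identical staining gives A + B. Because the cells share a parent, it follows that

S ≈ F(COSMC knockout) − F(C1GALT1 knockout).

A positive difference indicates residual Core 1. The equation contains nothing that identifies the responsible chaperone, and S is a binding signal that cannot be read as a quantity of glycan.

Thus, keep the COSMC clone when the two knockouts match, and study secretion in the C1GALT1 knockout when the COSMC clone is brighter.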